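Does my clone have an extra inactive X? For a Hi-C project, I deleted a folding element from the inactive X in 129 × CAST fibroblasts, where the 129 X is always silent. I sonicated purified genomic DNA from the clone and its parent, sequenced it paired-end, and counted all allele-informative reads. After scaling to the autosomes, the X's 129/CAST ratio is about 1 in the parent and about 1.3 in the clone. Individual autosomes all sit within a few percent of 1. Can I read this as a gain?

The usual approach counts every read as coverage, and it goes wrong when the reads come from Hi-C. There, contacts within a chromosome can inflate the inactive X, sometimes more in a refolded clone than in its parent, so you would count only interchromosomal pairs.

Your reads, however, come from sonicated, purified genomic DNA. There was no proximity ligation, so contact recovery plays no part in these counts. Using all informative reads is right. Pairs joining different chromosomes in your library would mostly be chimeras, mapping errors or rearrangements, and selecting them would throw away the measurement.

Go ahead with the ordinary analysis.

1. Remove duplicates and keep confidently mapped pairs, for example those with mapping quality of at least 30.
2. Assign fragments to 129 or CAST using the variants they cover, and count each fragment once.
3. Inspect the 129/CAST ratio of each autosome and exclude clear outliers from the baseline. Yours appear to be balanced.
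4. Calculate (129 X / CAST X) / (summed 129 autosomes / summed CAST autosomes), which corrects general allelic mapping bias.
5. Compare the result with the normalized autosomal spread. Your 1.3 lies well outside it, so treat the imbalance as real.
6. Plot each allele's depth along the X relative to the autosomes. A whole-chromosome gain raises 129 depth throughout while leaving CAST unchanged. A local rise suggests a segmental gain, and reduced CAST depth suggests loss of active-X material.

If the rise is chromosome-wide and affected cells each carry one extra copy, the ratio is 1 + f, where f is the affected fraction. That would mean roughly 30% of your cells.

Use X-paint FISH or karyotyping to get counts per cell, and Xist RNA FISH to confirm that the additional copy is inactive. If the gain holds up, subclone or choose another clone for the Hi-C work.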